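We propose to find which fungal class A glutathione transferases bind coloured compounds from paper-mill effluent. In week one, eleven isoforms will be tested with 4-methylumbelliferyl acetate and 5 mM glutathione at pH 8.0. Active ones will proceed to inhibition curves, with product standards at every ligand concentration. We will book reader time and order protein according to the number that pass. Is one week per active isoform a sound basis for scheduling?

Quenching by coloured ligands would be the obvious objection, but your standards will let you correct for it.

My concern is that the whole schedule rests on passing dissimilar candidates through a single gate. Those suited to other conditions get counted as incapable, much as some eggplant lines yield no embryos on standard medium although they do on another. With glutathione in every well, you risk booking too little time and dropping some of your best subjects.

These isoforms can cleave the ester slowly in glutathione's absence. Its presence speeds up some and suppresses others beyond detection, probably because the sites overlap, which makes the suppressed ones promising for ligand studies. In week one, test each both with and without glutathione, at 2 µM enzyme and 200 µM ester, with separate enzyme-free blanks. Advance anything active in either condition. Budget provisionally for all eleven, and run the inhibition curves without glutathione, allowing hour-long reads and enough protein for micromolar concentrations.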